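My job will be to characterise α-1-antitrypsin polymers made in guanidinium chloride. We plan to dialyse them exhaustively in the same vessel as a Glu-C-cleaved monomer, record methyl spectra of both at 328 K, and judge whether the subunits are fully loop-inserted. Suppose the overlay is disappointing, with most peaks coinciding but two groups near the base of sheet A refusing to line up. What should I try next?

Leftover denaturant is the obvious suspect, but exhaustive dialysis in one vessel puts both samples in the same solvent.

I would be judging an unknown against a substitute for the state I really care about. A mismatch cannot say which of its two members is unusual. If making the substitute alters one region, even a perfectly ordinary sample will look abnormal in exactly that region.

My substitute for full insertion is cut at P5–P4, so its new strand stops four residues early. That shifts two clusters of methyl peaks at the base of sheet A by as much as 0.3 ppm. Heat-induced polymers look less completely inserted than they are against this reference, and I could similarly blame guanidine for a distortion introduced by Glu-C. Denaturant-induced polymers may really differ, though, so I cannot simply dismiss the peaks.

Before changing the polymerisation, I would therefore make a reference cut at the canonical P1–P1′ bond with chymotrypsin. Much of the antitrypsin will be trapped in covalent complex, which I must accept. After a pilot, I would incubate bovine chymotrypsin with antitrypsin at 1:1.5 by moles overnight at 37 °C, add serine protease inhibitors, and recover the free cleaved protein by anion exchange. Then I would overlay the polymer on both references. Differences that disappear against the chymotrypsin product reflect strand length, and I would pursue only those that remain.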